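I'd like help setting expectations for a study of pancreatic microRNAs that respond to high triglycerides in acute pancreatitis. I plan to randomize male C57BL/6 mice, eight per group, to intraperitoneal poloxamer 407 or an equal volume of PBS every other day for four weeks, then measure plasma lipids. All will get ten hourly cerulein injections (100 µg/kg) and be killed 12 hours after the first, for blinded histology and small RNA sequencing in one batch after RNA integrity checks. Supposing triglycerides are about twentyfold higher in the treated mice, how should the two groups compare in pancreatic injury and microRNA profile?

Poloxamer 407 raises triglycerides mainly by inhibiting their clearance by lipoprotein lipase. Cerulein will cause pancreatitis in both groups, but in treated mice the lipase escaping from injured acini meets far more triglyceride. The resulting fatty acids promote calcium overload, mitochondrial failure and necrosis, while lipaemia can further impair the microcirculation.

One concern is that poloxamer itself could change pancreatic microRNAs, since only the hyperlipidaemic group receives it. To overturn the interpretation, its direct action would have to rival that of a sustained twentyfold triglyceride rise and the added injury. That is unlikely for a relatively inert nonionic polymer whose dominant effect is on lipid handling. It could still matter for an individual microRNA, as could the accompanying rise in cholesterol, so leading candidates merit follow-up in fatty-acid-treated acini or a genetic model.

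Another possibility is that ten cerulein doses leave no room for worsening. In C57BL/6 mice, however, such regimens generally produce oedema, inflammation and only partial necrosis at 12 hours, so additional damage should remain visible.

The treated mice should therefore show more severe pancreatitis, particularly more acinar necrosis and inflammatory infiltration. Their microRNA profile should share the broad cerulein response with controls, with a subset shifted up or down. Those differences can reasonably be treated as candidates associated with hypertriglyceridaemic pancreatitis. They will include both responses to lipid and consequences of greater injury, such as more leukocyte-derived and fewer acinar-enriched microRNAs, and the design is sound as a discovery screen.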